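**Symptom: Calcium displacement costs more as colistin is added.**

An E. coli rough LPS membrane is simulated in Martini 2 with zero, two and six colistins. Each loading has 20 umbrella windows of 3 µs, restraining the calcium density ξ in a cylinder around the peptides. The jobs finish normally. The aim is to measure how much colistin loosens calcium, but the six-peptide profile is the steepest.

The standard response is to extend the runs and add windows. That can leave the problem hidden, since a frozen window may give a stable histogram however long you watch it.

**Possible cause:** Depletion has immobilized the sugars, ions and water of the headgroup region. Higher loadings reach this state with more calcium still present, which may invert the trend.

**Diagnosis:** For all 60 windows, produce individual calcium, core and headgroup water density maps averaged from 2 to 3 µs. Look for smears turning into distinct points, particularly for water. Over that span, plot mean lipid A phosphate root mean square fluctuation against ξ. Place each onset where points emerge and the curve falls below the unbiased, colistin-free value. Repeat on the first microsecond to see when arrest develops.

**Action:** Label frozen segments and confine interpretation to values of ξ that are mobile at all three loadings. If there are none, or steepness follows the onsets, report the effects as inseparable.

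**Limits:** Freezing is only a suspected artifact, since polymyxins also order real LPS. Cross-check atomistically with and without colistin.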